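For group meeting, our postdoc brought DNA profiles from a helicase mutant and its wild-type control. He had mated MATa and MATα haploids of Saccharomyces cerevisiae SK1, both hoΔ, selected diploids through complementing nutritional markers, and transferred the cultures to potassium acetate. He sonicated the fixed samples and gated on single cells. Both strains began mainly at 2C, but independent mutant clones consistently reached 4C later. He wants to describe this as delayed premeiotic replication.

His reading is sound. Nutritional selection causes trouble in fission yeast, where ade6-complemented diploids from ordinary h⁺ and h⁻ stocks include cells that mate or express just one mating type, probably through continued switching. Those experiments need H1Δ17 in both parents and double antibiotic selection for the marked mat1-P and mat1-M alleles.

These are budding yeast lacking HO, the endonuclease that initiates their switching, so their mating types are already stable. No rebuilding is needed. He should plot the 4C fraction against time for each clone and report the delay.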